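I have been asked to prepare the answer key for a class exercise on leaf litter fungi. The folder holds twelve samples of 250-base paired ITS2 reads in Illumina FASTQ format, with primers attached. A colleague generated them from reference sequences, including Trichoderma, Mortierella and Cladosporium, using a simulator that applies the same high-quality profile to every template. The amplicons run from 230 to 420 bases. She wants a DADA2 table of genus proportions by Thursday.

Above all, I must preserve the natural variation in ITS2 length, so I will remove primers and read-through with cutadapt and leave truncLen at 0. A fixed cutoff could discard short amplicons or cost long ones their overlap.

Do I need anything more? On a real sequencer, quality can crash partway through the reads of certain fungi, including Trichoderma. Those pairs fail filtering or merging, and even an abundant genus can disappear. That would call for sliding-window trimming ahead of the filter. But these reads were simulated with one good profile for all templates. Quality cannot depend on the taxon, so there is no such loss to repair.

The ordinary workflow will do. I will run filterAndTrim with maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, then learn errors, denoise and merge. Even the longest amplicon leaves 80 bases of overlap, well above the required 12. After removing chimeras and assigning taxonomy, I will divide each genus count by its sample total and compare the table with the proportions she simulated.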